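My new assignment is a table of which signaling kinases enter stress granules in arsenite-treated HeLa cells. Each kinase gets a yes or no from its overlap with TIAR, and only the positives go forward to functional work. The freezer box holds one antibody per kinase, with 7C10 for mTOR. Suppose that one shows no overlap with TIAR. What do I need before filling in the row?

I need to add an antibody reported to stain granule mTOR, probably Santa Cruz sc-1549-R. In these stressed cells, 7C10 shows late endosomes and lysosomes while another antibody shows granules, so I could drop mTOR merely through my choice of reagent.

Both are rabbit, so they get separate, identically stressed coverslips, each with TIAR and LAMP1. If mTOR advances on its granule signal, a knockdown is a sensible check for cross-reaction. My table will name the antibody behind every call, and negatives will read "not detected with this antibody."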